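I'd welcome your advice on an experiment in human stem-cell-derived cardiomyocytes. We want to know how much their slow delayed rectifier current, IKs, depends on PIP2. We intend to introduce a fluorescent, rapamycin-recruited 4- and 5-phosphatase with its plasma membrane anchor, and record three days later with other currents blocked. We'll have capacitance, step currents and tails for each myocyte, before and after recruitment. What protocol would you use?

First find out whether the constructs reduce IKs before you recruit anything. In HEK293 and CHO cells, the dual phosphatase Pseudojanin and its anchor almost wipe out current through KCNQ1/KCNE1, the IKs channel, with no rapamycin present. Using each cell as its own reference hides that loss. Whether this happens in cardiomyocytes is not established, and laboratories differ in what they find, so test it in your preparation.

1. Split one batch of myocytes three ways. Give one portion active phosphatase and anchor, another catalytically dead phosphatase and anchor, and the last neither. Use the same DNA dose and expression period for the active and dead versions.
2. Identify transfected myocytes by fluorescence, and include them even when IKs is barely measurable. It is tempting to dismiss such cells as immature, but doing so could discard exactly the effect you are looking for. The dead-enzyme group will show how common small currents are anyway.
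3. Run your voltage protocol without rapamycin at one set time after break-in. Two minutes is suitable.
4. Divide each cell's end-of-pulse and tail currents by its capacitance, and compare these densities across all three groups. The contrast between active and dead enzyme matters most, because it isolates catalytic activity.

Seeing a PIP2 reporter at the membrane would not let you skip these recordings. If the active group leaves too little IKs to study, try weaker or briefer expression first, or consider a voltage-sensitive phosphatase. These options are unproven, so redo the density comparison after any switch.

If the active and dead groups start level, apply rapamycin and compare their after/before ratios over the same recording period. If the active group starts lower, report the difference as a finding, and state that the rapamycin response concerns only the IKs that remained.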